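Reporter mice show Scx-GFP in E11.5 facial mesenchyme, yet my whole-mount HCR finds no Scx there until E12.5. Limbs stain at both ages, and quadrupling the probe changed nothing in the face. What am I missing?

My best bet is that your whole mounts miss weak facial Scx at E11.5, possibly through poor probe access, while stable GFP accumulates. Neither extra probe nor good limb staining validates a negative face.

Run HCR for Scx and GFP mRNA on serial 14 to 20 micron fresh-frozen sections of E11.5 reporter heads, with limb and no-probe controls. Freeze unfixed in OCT, then fix on the slide in cold 4% paraformaldehyde for 15 minutes.

1. Sparse Scx puncta indicate low abundance. Use 30 or more probe pairs if possible, far-red hairpins and overnight amplification.
2. Strong Scx suggests poor whole-mount access. For 3D views, bisect the heads and titrate proteinase K.
3. GFP mRNA alone suggests ectopic or exaggerated transgene activity. Confirm with RNAscope before trusting the reporter there.
4. GFP protein without either transcript suggests persistence from earlier expression, so check E10.5.

Call onset from sections, working back until the face is negative. Match embryos by somite count, since littermates can differ by half a day.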